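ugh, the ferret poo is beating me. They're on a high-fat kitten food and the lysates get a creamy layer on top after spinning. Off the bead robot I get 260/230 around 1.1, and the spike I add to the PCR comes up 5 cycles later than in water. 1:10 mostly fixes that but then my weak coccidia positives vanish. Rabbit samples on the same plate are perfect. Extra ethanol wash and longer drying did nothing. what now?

My bet is fat riding along on the beads and carrying inhibitors, so remove it before the robot. Spin the lysate at full speed for 5 to 10 minutes at 4°C, pipette from beneath the cream into a fresh tube, and repeat.

If it's still cloudy, mix with an equal volume of chloroform in a fume hood, spin, and load the upper aqueous phase. Overloading may contribute too, so try halving the stool.

Also try defatting before lysis, since DNA should mostly stay with the solids. In the hood, vortex 100 mg with 1 mL of 2:1 chloroform:methanol in a chloroform-resistant tube and spin for 5 minutes. Keep all solids, including any at the interface, dry at 40°C until solvent-free, and extract as usual.

Recovery from ferret or frozen stool is uncertain, so compare those four treatments on a couple of weak positives. Pick whichever brings the spike closest to water, ideally within a cycle, and gives the earliest coccidia Ct, regardless of 260/230.

For existing eluates, try 0.4 µg/µL BSA in the PCR with a 1:3 dilution, in triplicate. Failing that, use an inhibitor-removal column or inhibitor-tolerant master mix.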